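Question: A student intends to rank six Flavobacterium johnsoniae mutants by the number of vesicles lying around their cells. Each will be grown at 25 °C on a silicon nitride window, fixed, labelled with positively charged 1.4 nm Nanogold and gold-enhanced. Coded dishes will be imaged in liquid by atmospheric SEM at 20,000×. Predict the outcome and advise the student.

Model answer: The ranking relies on a general surface label to reveal some of the smallest things in the specimen. Signals below a method's detection limit all read alike, however well stronger ones show. Thus reporter staining that lights up mouse lungs after endotoxin can make mildly inflamed lungs resemble healthy ones, probably because it is too insensitive.

Here cells and filaments provide the strong signal and will be well defined. Vesicles, probably bearing too little gold, will not. Counts will be too low, and an overproducer could be ranked alongside ordinary strains.

The student must counterstain membranes after enhancement before counting. In a hood, with water washes between treatments, the dishes should receive 2% osmium tetroxide with 1.5% ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, and 2% osmium for 30. Overnight 2% uranyl acetate at 4 °C and two minutes of 0.4% lead citrate complete the stain. A known overproducer should be included to check visibility, and a medium-only dish to identify precipitates.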